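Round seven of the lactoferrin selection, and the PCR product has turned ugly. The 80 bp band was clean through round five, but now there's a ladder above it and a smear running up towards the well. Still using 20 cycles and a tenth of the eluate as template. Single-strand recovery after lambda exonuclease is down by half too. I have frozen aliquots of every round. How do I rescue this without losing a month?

This looks like overamplification, with products priming on each other to make longer species that digest poorly. You should only lose a few days.

Take leftover round seven eluate, try your usual input and a hundredfold dilution, and sample every two cycles from 6 to 20. Include a no-template control, and replace reagents if it shows product. Scale up across several tubes at the last cycle giving a single band.

If the ladder appears as early as the 80 bp band, the by-products are established. Return to round five, purify full-length strands by denaturing PAGE, and reselect, titrating cycles every round. Should recovery stay low with clean product, try fresh phosphorylated primer and exonuclease.

Consider sequencing round five too, since rising template can mean the pool is already enriched.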